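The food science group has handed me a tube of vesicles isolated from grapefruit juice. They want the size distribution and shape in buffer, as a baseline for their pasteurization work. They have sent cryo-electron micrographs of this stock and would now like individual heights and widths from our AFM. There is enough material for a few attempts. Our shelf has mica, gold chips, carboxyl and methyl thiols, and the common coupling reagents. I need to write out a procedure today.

The usual move would be EDC/NHS coupling to a mixed thiol layer on gold, followed by a volume correction for flattening, but that correction only works on vesicles that arrive and stay whole. This surface can pull membranes flat and return diameters around half of those on a better support, perhaps through bursting or selective binding. Avoiding a polycation does not make it gentle.

I will therefore begin with poly-L-lysine and glutaraldehyde on mica, which tends to hold more vesicles and keep them taller. Each incubation ends with a thorough rinse in PBS at pH 7.2.

1. I cleave the mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes.
2. I add 100–200 µL of 0.2% aqueous glutaraldehyde for 30 minutes.
3. I add about 15 µL of vesicles in amine-free buffer for 30 minutes.
4. I scan under PBS within a day, tapping with a cantilever near 0.1 N/m.

About 100 particles need a height H and a width at half height W. For rounded ones much taller than the tip radius r, the diameter is D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle. The ellipsoid estimate of suspension diameter is (D²H)^(1/3).

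Since scraps of membrane can look round, a good average H/D proves little. I will plot H/D against suspension diameter, watching for a downward slope that means bigger vesicles flatten more, and then overlay my sizes on the cryo-EM distribution. Few particles and no large ones would suggest rupture or selective capture, while ordinary heights with excess width would suggest aggregates. If the checks fail, I will try another support and keep whichever agrees better with the micrographs.

The evidence for this preference is thin and may not carry over to plant vesicles or to fully carboxylated or PEG coatings, so that overlay matters. Even a good preparation may give H/D near 0.6–0.7, which I will label as immobilized shape.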